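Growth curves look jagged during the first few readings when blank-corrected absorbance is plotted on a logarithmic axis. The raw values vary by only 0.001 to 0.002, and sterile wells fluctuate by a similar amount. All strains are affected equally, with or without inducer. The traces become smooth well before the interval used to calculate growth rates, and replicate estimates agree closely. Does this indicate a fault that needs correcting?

No, this is normal reader noise, as the matching fluctuation in your sterile wells shows. After blank subtraction, the earliest values are close to zero, so the logarithmic axis magnifies tiny differences. A change of 0.002 is 50% of a reading of 0.004, but only 2% of a reading of 0.1.

Your growth rates come from the smooth region and the replicates agree, so keep the analysis as it is. For tidier figures, start the axis at about 0.01 to 0.02, leave the underlying data intact, and state the absorbance range used for fitting.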